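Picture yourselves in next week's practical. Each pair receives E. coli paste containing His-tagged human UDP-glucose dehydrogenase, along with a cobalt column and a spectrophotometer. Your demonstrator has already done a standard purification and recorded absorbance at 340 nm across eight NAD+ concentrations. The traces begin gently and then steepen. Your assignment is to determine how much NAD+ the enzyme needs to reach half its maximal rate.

You will be tempted to call that gentle beginning the enzyme's natural behavior. It actually comes from a passenger, UDP-4-keto-xylose, which the bacteria make and which stabilizes the inactive hexamer. Fit those curves and your answer could be more than ten times too high, while turnover looks fine. Dialysis will not rescue you, and neither will a sizing column.

So evict the passenger while your protein is on the resin. Finish your ordinary washes, then apply **50 mM sodium tetraborate with 100 mM NaCl at pH 9.2**. Watch 260 nm, and keep going until the peak has come and gone. Add no glycerol, since it ties up borate and drops the pH. Now elute, and dialyze out the imidazole.

How do you know it worked? Take a spectrum at roughly 7 mg/mL, boil that sample for a minute, cool, spin and read the liquid. With a 1 cm path, its A262 over 9,820 gives nucleotide molarity. The A280 lost on boiling, over 50,600, gives subunit molarity. You want a ratio near zero, and traces that start straight. Otherwise, wash longer.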